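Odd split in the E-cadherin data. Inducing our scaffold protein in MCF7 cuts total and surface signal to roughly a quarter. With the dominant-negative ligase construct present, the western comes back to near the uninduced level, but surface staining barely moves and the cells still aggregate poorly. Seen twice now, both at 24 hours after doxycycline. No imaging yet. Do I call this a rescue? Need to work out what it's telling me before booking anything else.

I can call it a rescue of total E-cadherin, but not of surface expression or adhesion. Most likely the dominant negative blocks degradation while the scaffold still removes E-cadherin from the surface, leaving it in endosomes. Next most likely is that the spared protein is stuck in the ER or Golgi. Less likely, only a subset of cells expresses the construct, or surface recovery needs longer than 24 hours.

Before booking anything, I should recheck the blots for the precursor above the mature 120 kDa band, which would suggest a secretory block, and any flow histograms for a rescued subpopulation. I also need a dominant-negative-only control, in case it lowers surface E-cadherin itself. Harvesting must be gentle and matched, since trypsin with EDTA strips E-cadherin.

Then one confocal session should separate the main possibilities. I'll stain with an ectodomain antibody, with and without permeabilisation, across all four doxycycline and construct combinations. Overlap with EEA1 or LAMP1 would send me to an internalisation and recycling assay, whereas calnexin or GM130 would point to delivery, with Endo H sensitivity supporting ER retention. A 48 hour sample will cover slow recovery, and surface biotinylation is my fallback if the images are ambiguous.

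For now, I'll write that the construct restores abundance without restoring surface localisation or aggregation.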